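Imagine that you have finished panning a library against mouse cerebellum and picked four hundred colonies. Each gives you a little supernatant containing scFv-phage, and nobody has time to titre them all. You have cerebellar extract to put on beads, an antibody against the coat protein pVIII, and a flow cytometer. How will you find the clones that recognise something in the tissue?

Fluorescence in this assay comes from any antibody-labelled phage on the bead, whether its scFv found an antigen or the particle merely stuck. More concentrated supernatants leave more stuck particles. If you wash and then add antibody, as habit suggests, those particles stain well, and a prolific clone can pass for a binder.

So leave the free phage in while you stain. You might object that they will compete for antibody. That competition is probably what helps: the wells with the most phage also have the most capacity to mop up antibody, which then leaves in the wash. Enough signal can remain to reveal binders.

First, couple your extract covalently to 300 nm carboxyl magnetic beads, and verify the coating with antibodies against known cerebellar proteins. Second, combine 40 µL of beads, carrying about 200 ng of protein, with 100 µL of supernatant overnight at 4°C.

Third, and this matters most, do not spin, wash or change buffer. Add mouse anti-pVIII at 1 µg/mL and shake for an hour at room temperature.

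Fourth, spin at 8,000 × g for ten minutes, adjusted for your beads and plates, discard the liquid and wash once in PBS. Fifth, stain with fluorescent anti-mouse antibody at about 4 µg/mL and record the geometric mean of 10,000 events. Sixth, divide by the average for phage lacking scFv across your expected titres. Two is a usable, though arbitrary, cutoff.

The mechanism is unproven, and the evidence concerns background in a single system. Before committing your plates, therefore, run control phage from 10^8 to 10^10/mL with and without the early wash, and choose the flattest, most consistent baseline. Include a known binder if possible to check for dimming. Recheck if you add more antibody, change beads or use detergent washes.

Finally, brightness also depends on antigen abundance, yield and display, so titre your hits, sequence them and confirm them on sections.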